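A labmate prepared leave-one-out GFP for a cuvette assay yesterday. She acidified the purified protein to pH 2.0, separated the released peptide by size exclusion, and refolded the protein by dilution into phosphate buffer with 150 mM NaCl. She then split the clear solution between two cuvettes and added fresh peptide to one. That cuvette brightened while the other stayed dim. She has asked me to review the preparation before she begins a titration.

Her preparation is sound. Stripped GFP can fail to rebind when it is held in a positively charged material such as Ubx, where the negative rim of its empty pocket apparently sticks to the scaffold. That situation calls for 1.0–1.25 M NaCl during stripping and refolding. Her protein is free in solution, so there is no scaffold to block it, and the brightening shows that peptide gets in. She should keep her ordinary buffer and run the titration, subtracting a peptide-free blank read at the same time.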